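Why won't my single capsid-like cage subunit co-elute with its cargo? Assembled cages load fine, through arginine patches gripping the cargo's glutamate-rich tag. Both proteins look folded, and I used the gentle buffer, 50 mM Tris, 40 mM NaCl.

Most likely you have lost avidity, and your buffer is too salty for what remains. A cage surrounds the tag with many arginine patches, whereas a lone subunit offers one weak, easily screened contact. Your Tris adds roughly 30 to 40 mM ionic strength on top of the NaCl.

Assuming this is gel filtration, dialyse both proteins into 20 mM HEPES pH 7.2, 5 mM NaCl and run in that, since even 10 mM NaCl can be too much. Mix with the smaller partner in twofold excess, check for precipitate, and compare fractions by SDS-PAGE with each protein alone.

- If the subunit is late, tailing or missing, it is probably sticking to the resin. Accept that, judge by co-elution only, and recover it with a high-salt wash.
- If they still separate, put cargo in the running buffer, starting around 10 µM, and look for the subunit eluting earlier. A small column saves protein.
- If the subunit runs early with an A260/A280 near or above 1, nucleic acid may be covering the arginines. Treat with nuclease, then clean up with a high-salt wash or heparin column.

Low salt encourages nonspecific binding, so confirm in the same buffer by titrating subunit into about 50 nM fluorescent tag peptide, reading anisotropy. Go to 100 µM or more if solubility allows, and use cages that the peptide can enter as the positive control. Binding should fade with added salt or a patch mutation.

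If the proteins aggregate without salt, or the full patch requires neighbouring subunits, try a pentamer or other assembly intermediate, or fuse the tag to the subunit through a flexible linker.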